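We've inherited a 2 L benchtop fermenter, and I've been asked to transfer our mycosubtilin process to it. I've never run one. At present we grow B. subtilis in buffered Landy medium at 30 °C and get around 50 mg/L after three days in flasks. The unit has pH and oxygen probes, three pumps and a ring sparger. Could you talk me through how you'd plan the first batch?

I'd run a simple batch in your current medium and plan around foam, which can carry much of your mycosubtilin out of the vessel. Do a water run first, ideally with someone who knows fermenters.

- Use 1 to 1.2 L, keeping the buffer for now.
- Calibrate pH before autoclaving. Clamp submerged lines, leave the exhaust open and sterilise glucose separately.
- Calibrate oxygen afterwards at running conditions, polarising overnight if the probe needs it.
- Inoculate to OD600 0.1 to 0.2 and hold 30 °C.
- Start at 300 rpm and 0.3 L/min air, letting stirring rise to about 700 rpm to hold oxygen near 30%.
- Match your flasks' pH during production, using two pumps for 1 M NaOH and 0.5 M sulfuric acid.
- Use the third for sparing doses of antifoam, since excess reduces oxygen transfer.

Route the exhaust through a sterile 2 L catch bottle before its filter, because a wet filter blocks and pressurises the vessel.

Run flasks from the same inoculum and sample twice daily to 96 hours. Assay whole broth and collected foam, recording both volumes. Anything near 50 mg/L overall is a good start. If foam becomes unmanageable, switch to headspace aeration. If growth is good but yield poor, try less oxygen next, as your flasks may be oxygen limited.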